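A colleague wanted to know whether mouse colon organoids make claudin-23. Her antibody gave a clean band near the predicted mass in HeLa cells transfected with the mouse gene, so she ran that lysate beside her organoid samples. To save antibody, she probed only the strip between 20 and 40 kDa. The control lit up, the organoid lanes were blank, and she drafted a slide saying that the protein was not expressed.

The slide is premature, because she may have cut the protein off the blot. Her control shows that the antibody recognizes mouse claudin-23, but it cannot establish where the native protein runs. Claudins assemble with one another, and some assemblies survive SDS. Human claudin-23 can run near 130 kDa in T84 colonic cells despite running near 32 kDa in transfected HeLa cells. That precedent rests on one line and one antibody, and many claudins run as monomers, so the position in mouse organoids remains open.

She should repeat the blot with separation and transfer covering about 15 to 250 kDa, and probe the membrane uncut. Beside organoids carrying a non-silencing control, she should load two independent knockdowns, all equally differentiated. Any band that falls with both knockdowns counts, whatever its size, and junctional staining should fall too. A band that survives effective depletion is probably nonspecific. She can then quantify the validated bands and report their masses with her lysis, reduction and heating conditions.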